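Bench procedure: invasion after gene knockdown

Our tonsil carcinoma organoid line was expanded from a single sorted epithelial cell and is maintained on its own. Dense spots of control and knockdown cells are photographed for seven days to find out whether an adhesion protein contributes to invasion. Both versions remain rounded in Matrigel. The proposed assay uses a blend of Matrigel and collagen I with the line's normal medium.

1. Go ahead with the blend. Collagen threatens week-long assays when accompanying fibroblasts contract the gel, but this clonal epithelial line contains none.
2. Neutralise the collagen and combine it with Matrigel on ice, because warmth starts gelation.
3. Seed equal cell numbers, set the gel at 37°C and add the normal medium, so that both groups start alike.
4. Image daily and compare outgrowth relative to each spot's starting area, which allows for differences in seeding. Include a proliferation measurement, since slower growth can also reduce spread.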